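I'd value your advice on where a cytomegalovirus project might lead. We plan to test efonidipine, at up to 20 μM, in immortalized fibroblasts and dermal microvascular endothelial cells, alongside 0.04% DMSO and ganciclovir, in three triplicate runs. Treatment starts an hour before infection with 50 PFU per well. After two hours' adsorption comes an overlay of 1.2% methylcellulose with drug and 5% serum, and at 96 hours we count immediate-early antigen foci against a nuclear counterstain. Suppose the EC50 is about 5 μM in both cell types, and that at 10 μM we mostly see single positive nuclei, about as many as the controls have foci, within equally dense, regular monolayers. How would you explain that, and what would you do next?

To produce a focus, a virion must enter, reach the nucleus, express immediate-early antigen, replicate and pass progeny to neighbouring cells. Losses during the first three steps would reduce the number of positive sites. Here, single nuclei roughly equal control foci, so the inoculum is accounted for and the loss comes later.

Host toxicity could also restrict spread, but killing or arrest sufficient to abolish it over four days should leave thinner or irregular monolayers. Both cell types remain intact and retain their initially infected cells, making this unlikely, although subtle metabolic effects remain possible. Efonidipine may also bind serum and plastic, but that would lower the free concentration without creating this pattern.

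The likeliest explanation is a real block after immediate-early expression, affecting DNA replication, late expression, assembly or spread. The 5 μM EC50 therefore describes inhibition of multicellular focus formation. The next experiment is a single-cycle time-of-addition series beside ganciclovir, measuring viral DNA, early and late proteins, and cell-associated and released infectivity, with a matched 96-hour viability curve to quantify selectivity. Reduced DNA would place the block at or before replication, normal DNA with little infectivity would implicate late expression or assembly, and normal intracellular infectivity would implicate release or spread.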